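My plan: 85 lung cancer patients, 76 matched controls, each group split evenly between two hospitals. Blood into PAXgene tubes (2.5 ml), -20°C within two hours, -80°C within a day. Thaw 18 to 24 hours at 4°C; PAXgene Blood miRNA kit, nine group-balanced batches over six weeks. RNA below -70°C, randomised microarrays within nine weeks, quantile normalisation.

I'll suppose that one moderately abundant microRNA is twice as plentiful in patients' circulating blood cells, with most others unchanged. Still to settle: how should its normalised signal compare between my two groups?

I first wonder whether handling could leave one group's RNA more degraded or less well recovered. To erase a doubling, it would have to halve this microRNA relative to the others, specifically in patients. PAXgene lyses cells and stabilises RNA at collection, and these frozen storage times are short. Freezing within two hours shortens the recommended room-temperature incubation and could cost some yield, so I would let the thawed tubes stand for two hours at room temperature. Still, both groups share that handling, and hospitals and extraction batches are balanced, with arrays randomised. I would expect a little extra scatter, with nothing approaching a twofold group bias.

Could quantile normalisation flatten the difference? That matters when much of the profile shifts, or when the target is among the very brightest signals and has little room to change rank. Mine is moderately abundant against a mostly unchanged background, so it should move up freely, clear of both background and saturation.

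I therefore expect the normalised signal to be about twice as high in patients, close to one log2 unit and perhaps slightly less through ordinary array compression. With 85 patients and 76 controls, that should be clearly detectable at typical levels of individual variation.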